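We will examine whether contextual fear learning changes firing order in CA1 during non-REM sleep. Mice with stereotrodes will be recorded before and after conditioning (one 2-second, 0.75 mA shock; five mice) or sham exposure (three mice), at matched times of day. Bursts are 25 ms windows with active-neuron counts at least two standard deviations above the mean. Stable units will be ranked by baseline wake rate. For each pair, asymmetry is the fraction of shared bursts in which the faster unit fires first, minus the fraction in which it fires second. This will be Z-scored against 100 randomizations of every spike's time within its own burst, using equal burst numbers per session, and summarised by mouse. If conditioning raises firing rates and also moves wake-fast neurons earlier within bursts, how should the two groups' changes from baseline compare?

A neuron that fires more spikes in a burst has more chances to fire first, so raw asymmetry can favour the faster unit even when spike timing is random. A rise in firing after conditioning could enlarge that bias. The randomization, however, keeps every unit's spike count in every burst and changes only the timing. The faster unit has the same numerical advantage in the shuffled data as in the real data, and Z-scoring subtracts it. Because each session is compared with its own shuffles, this also holds when rates rise. Extra spikes with no temporal preference would leave the score near zero, so rate differences alone will not create an apparent lead.

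If conditioning moves wake-fast neurons earlier within bursts, they will fire first more often than their spike counts predict. Ranks are fixed from baseline wake, so the same member of each pair counts as faster in both sessions, and the shift will be positive. Conditioned mice should therefore show an increase in mean asymmetry Z-score from baseline, while sham mice, recorded at the same times of day, should show little or no change.

We will compare these changes between the five conditioned and three sham mice, showing each animal's value. A larger positive change in the conditioned group will be read as a change in firing order during non-REM sleep, over and above the increase in firing rate.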